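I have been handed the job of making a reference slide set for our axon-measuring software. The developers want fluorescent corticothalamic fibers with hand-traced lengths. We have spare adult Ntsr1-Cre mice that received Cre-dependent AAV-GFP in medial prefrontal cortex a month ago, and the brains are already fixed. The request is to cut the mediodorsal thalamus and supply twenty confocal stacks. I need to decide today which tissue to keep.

Keeping only thalamus assumes that I have labeled layer 6. That expectation comes from primary cortex, though, and prefrontal results are mixed between labs. GN220 can label a small layer 5a population with dense nucleus accumbens axons, leaving layer 6 empty. A line listed as GN209 can give mostly layer 6 corticothalamic cells, with a scattering in layer 5. Whether the founder causes this is untested, so I will confirm our line in the colony records and still check the tissue.

That means keeping whole brains and sampling every 300 micrometers. At the injection site I need calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Cells between the calbindin and Ctip2 bands are in 5a.

I will immunostain GFP to recover thin fibers, then image both accumbens and thalamus. If thalamus is blank, I should count labeled cell bodies first, since sparse labeling alone could explain it. If ours are layer 5a cells, I will propose FoxP2-Cre for the slides and verify its labeling too.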